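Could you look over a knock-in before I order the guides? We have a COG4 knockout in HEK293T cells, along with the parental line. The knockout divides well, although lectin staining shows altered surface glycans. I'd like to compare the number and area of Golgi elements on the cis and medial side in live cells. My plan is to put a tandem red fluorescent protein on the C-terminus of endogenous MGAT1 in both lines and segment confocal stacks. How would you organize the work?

Replace MGAT1 with a marker outside the pathway you have disrupted. The COG complex tethers the vesicles that recycle Golgi enzymes. Without it, enzymes such as MGAT1 can be mislocalized and degraded, so your segmentation could miss Golgi elements that are still there. A smaller tag would leave that problem untouched. I would work in this order.

1. Write down the line's defects and strike out candidates that depend on those functions. Other glycosylation enzymes and nucleotide sugar transporters make poor backups, as do recycling Golgi SNAREs.

2. Find out whether any remaining Golgi protein has already been tagged successfully in this knockout, and give it priority. Otherwise, try GM130, a peripheral cis-Golgi protein that does not carry out glycosylation. It will still need validation.

3. Edit both lines side by side, including a control locus that you know accepts a tag. If the control works in both and the candidate fails only in the knockout, suspect a genetic interaction and move on. An occasional surviving clone may have a shortened insert or a compensating change.

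4. Confirm the fusion's position in parental cells by staining for an established early Golgi resident. Then compare it with a late Golgi marker in both lines, remembering that the reference may also shift in the knockout.

5. Quantify whole-cell fluorescence and fluorescence within Golgi objects under identical settings. If the knockout has less signal or a more diffuse signal, resolve that before interpreting object number or area.

6. Re-express COG4 and check that any morphological difference reverses.

The precaution in step 3 comes from yeast, where ecm9Δ cells grow normally yet appear not to tolerate bulky tags on the Golgi enzymes Anp1 and Mnn9. That evidence is narrow and may not carry over to human cells, so let your parallel edits guide you. Enzyme depletion is reason enough to change the order.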